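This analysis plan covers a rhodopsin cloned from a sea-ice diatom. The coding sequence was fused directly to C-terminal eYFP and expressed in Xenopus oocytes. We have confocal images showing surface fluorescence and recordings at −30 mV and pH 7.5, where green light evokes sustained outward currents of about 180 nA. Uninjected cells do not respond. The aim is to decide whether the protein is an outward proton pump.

A hasty report would call this a proton pump from one recording condition, although sodium export, chloride uptake or a channel could also produce outward current. The analysis must separate those possibilities.

Construct choice becomes a concern when a fusion gives little or no current. A C-terminal tag can silence a working rhodopsin, so such a result calls for an untagged version and one with a targeting leader and the Kir2.1 trafficking signal before the tag. Our direct fusion already gives about 180 nA. We will therefore keep it and proceed with ordinary characterization.

1. We will inject about 30 ng of cRNA and incubate for two to three days at 16°C with 1 µM all-trans-retinal. Each batch will include uninjected cells and a known proton pump.
2. We will record from −120 to +30 mV under identical light pulses. Photocurrent will be the steady current in light minus the preceding dark current.
3. We will replace sodium with N-methyl-D-glucamine and, separately, chloride with aspartate, returning to standard solution between changes. A proton current should persist through both replacements.
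4. We will repeat the voltage series at external pH values from about 5.6 to 8.8. Pump current should remain outward while weakening at negative voltages and acidic pH, which both oppose proton export.
5. We will normalize each cell to its own response at −30 mV and pH 7.5, so that differences in expression do not obscure the curves.
6. We will inspect every curve for reversal. Reversal would suggest a channel and prompt resequencing, since one substitution at the conserved helix III arginine can turn a pump into a proton channel.

We will report outward proton pumping if the current survives both replacements, stays outward and shows the expected dependence on voltage and pH.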